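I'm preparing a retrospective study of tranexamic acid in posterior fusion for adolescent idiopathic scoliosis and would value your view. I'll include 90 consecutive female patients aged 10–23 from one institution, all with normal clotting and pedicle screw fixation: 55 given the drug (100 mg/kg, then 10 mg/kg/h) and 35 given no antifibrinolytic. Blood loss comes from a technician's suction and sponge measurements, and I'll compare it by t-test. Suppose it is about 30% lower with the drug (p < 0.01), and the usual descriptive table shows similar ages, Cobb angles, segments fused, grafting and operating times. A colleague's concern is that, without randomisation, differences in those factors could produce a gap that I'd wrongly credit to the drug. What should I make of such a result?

I would take it as good observational evidence that tranexamic acid reduces blood loss in these operations, by about 30% at your dose.

Your colleague has named factors that do influence bleeding, but to create a false drug effect they must also differ between the groups, and your table shows that they are similar. Consider the size of imbalance required. If blood loss scales roughly with the number of segments fused, a 30% gap would need something like eight segments in treated patients against eleven or twelve in controls, which would be obvious in the table. Small differences across several factors might shift the estimate modestly, but are very unlikely to account for it. The direction also fits the pharmacology, since the drug inhibits clot breakdown across the large raw bone surfaces that fusion exposes.

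Report the difference in millilitres with its 95% confidence interval, describe the study as a retrospective comparison, and answer your colleague with the group means and spreads for those five factors.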